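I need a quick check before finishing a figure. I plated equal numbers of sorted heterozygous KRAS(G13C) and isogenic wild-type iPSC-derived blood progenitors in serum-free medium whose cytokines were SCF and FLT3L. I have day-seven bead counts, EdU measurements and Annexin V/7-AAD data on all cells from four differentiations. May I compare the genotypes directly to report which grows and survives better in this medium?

Comparing genotypes in one medium is standard, but can mislead when IL-3 turns the mutant's advantage into a lower yield. Your cultures contain only SCF and FLT3L, and your claim concerns that medium, so go ahead.

Calculate viable events × beads added / bead events, then report mutant-to-wild-type ratios by differentiation alongside cycling and death. You measured death directly, so you are not relying on BCL-xL in survivors. Better mutant cycling and survival are expected here, although experience elsewhere is mixed. Check that your replicates agree, and name the cytokines in the legend.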